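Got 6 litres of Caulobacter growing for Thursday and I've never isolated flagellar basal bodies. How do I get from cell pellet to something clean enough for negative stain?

I'd use lysozyme and Triton lysis followed by differential centrifugation and CsCl, adapted from the classic Salmonella prep. Harvest in mid to late log phase and check motility first, since only swarmers and late predivisional cells carry basal bodies.

Resuspend gently in about 100 mL of cold 0.5 M sucrose, 0.1 M Tris pH 8. Add lysozyme to 0.1 to 0.5 mg/mL and EDTA to 2 to 5 mM, then stir on ice for 30 to 60 minutes. Once you see spheroplasts, add Triton X-100 to 1%, followed by 10 mM MgSO4 and DNase. When the viscosity drops, clear at 10,000 g for 20 minutes.

Raise the supernatant to pH 10 to 11 to disperse membrane vesicles, then pellet at 100,000 g for an hour. Resuspend in TET (10 mM Tris pH 8, 5 mM EDTA, 0.1% Triton) and band overnight in CsCl at about 1.3 g/mL and 60,000 g or more in a swinging bucket. Dilute the band, repellet, resuspend in 50 to 100 µL TET and stain with 2% uranyl acetate on glow-discharged carbon.

Check a grid before the gradient, as it may already be clean enough. If you need C rings, skip the high pH and CsCl and use sucrose. Keep your culture supernatant too, since shed filaments make good staining practice.

If the prep stays dirty and is rich in OmpA-like proteins, leftover wall fragments may be carrying them along. Try 0.5 mg/mL lysozyme on part of the resuspended pellet in TET for 15 minutes at 37 °C, repellet, and compare with untreated material on a gel.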